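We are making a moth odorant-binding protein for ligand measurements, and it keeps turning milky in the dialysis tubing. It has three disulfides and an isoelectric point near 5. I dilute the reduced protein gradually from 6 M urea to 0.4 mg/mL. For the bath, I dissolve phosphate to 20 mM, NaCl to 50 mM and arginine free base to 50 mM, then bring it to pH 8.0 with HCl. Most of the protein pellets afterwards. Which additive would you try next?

The HCl you add after the arginine is what catches my eye. Without it, your bath would sit near pH 10–10.5. That alkalinity can be part of how the free base helps, plausibly through stronger charge repulsion and faster disulfide exchange. Screening more additives at pH 8 would never reveal this.

Remake the phosphate and salt at pH 8.0, add 8.71 g/L of the free base last, and divide it three ways. Leave one part alone, noting its pH when chilled, and titrate the others to 9 and 8. Dialyse a small sample against each in the cold for 16 hours, renew the baths and continue for 6–12 hours.

Compare turbidity at 340 nm, soluble yield and non-reducing gels, but pick the bath that returns the most ligand-binding capacity with all samples at the same pH. Check that an aliquot tolerates your storage buffer before committing the rest. Treat glutathione as a separate test.

This rests on limited evidence, and your protein may behave differently. Use fresh urea, keep the alkaline stage brief and abandon it if the protein proves alkali-sensitive.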